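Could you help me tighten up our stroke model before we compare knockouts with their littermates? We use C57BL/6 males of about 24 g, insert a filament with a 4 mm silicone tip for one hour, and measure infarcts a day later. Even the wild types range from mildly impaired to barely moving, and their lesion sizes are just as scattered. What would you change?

Most people would first close the common carotid more securely to deepen ischemia. However, many C57BL/6 mice rely on it for posterior cerebral artery flow, and losing that supply can double the lesion.

My plan has three inseparable parts. Enter through the external carotid stump, leaving the common carotid open. Tie off the pterygopalatine artery for the hour to reduce collateral flow. Swap your long tip, which can itself obstruct the posterior artery, for a 1.5 mm one.

Not every lab sees a benefit, so examine hippocampus and thalamus in pilot animals first.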